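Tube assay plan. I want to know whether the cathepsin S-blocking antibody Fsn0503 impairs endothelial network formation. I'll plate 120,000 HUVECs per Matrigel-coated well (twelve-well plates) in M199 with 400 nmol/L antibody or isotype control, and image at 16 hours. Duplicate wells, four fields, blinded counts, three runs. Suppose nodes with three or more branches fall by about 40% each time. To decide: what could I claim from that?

If a reproducible 40% fall in nodes later proved misleading, the likeliest blind spot would be cell health. An isotype control accounts for adding IgG, but cannot reveal harm peculiar to Fsn0503, and sick HUVECs form poor networks. To explain the result, the antibody would have to kill or disable a substantial share of the cells within 16 hours. That is unlikely for an antibody blocking an extracellular protease, since cathepsin S is not an acute survival requirement and the assay has no immune effector cells or evident source of active complement. Injury on that scale would also usually be visible as rounded cells and debris, whereas impaired network formation leaves healthy cells in shorter or less connected cords. A live/dead stain at the endpoint would document the difference.

A second blind spot is something present in only one antibody stock, such as azide or endotoxin. A concentration of 400 nmol/L is about 60 μg/ml, so a preserved stock could carry over a meaningful amount, and repeating the run would repeat the error. However, this is an ordinary dose for a blocking antibody, and material prepared for functional assays is normally preservative-free and low in endotoxin. Nothing here suggests otherwise, and the product specifications would settle it.

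The straightforward reading therefore stands. The supportable claim is that Fsn0503 at 400 nmol/L impairs HUVEC network formation on Matrigel, reducing nodes with three or more branches by about 40% relative to isotype control at 16 hours in three independent runs. This is consistent with a contribution from cathepsin S. The assay does not identify whether migration, matrix proteolysis or cord stability is affected, nor does it establish inhibition of angiogenesis in vivo, but neither is needed to answer the question posed.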